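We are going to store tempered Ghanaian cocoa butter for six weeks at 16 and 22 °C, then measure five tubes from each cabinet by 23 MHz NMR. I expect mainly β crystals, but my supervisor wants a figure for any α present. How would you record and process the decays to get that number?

Expect the conventional fixed-sinc fit to misread about a fifth of your signal as α. Restricted distributions remove most of that.

Collect 100 µs of free induction decay, then CPMG echoes through the liquid decay. Fit only non-negative amplitudes. Space 20 α Gaussians, exp[−½(t/T)²], evenly over T = 11–13 µs, and 40 β/β′ terms, exp[−½(Bt)²]·sin(At)/(At), over A = 0.145–0.190 µs⁻¹. Fix B after tuning from 0.06 µs⁻¹. Include 100 log-spaced exponentials per range: 17–45 µs (β/β′), 50 µs–2 ms (semisolid) and 2 ms–1.2 s (liquid).

Quote α's share of total amplitude as semi-quantitative, confirming important findings by diffraction.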